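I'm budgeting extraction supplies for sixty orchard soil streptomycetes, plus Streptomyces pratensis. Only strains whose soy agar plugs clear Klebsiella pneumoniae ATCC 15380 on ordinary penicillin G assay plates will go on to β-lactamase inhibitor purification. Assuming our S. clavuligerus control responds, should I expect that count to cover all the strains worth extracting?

A quick count could leave out real producers and make your order too small. The ordinary 6 µg/mL dose detects your control's clavulanic acid, but expect S. pratensis to give zones mainly at 60 µg/mL. Your orchard strains may or may not include others like it. Put plugs from each culture on matched plates at 0, 6 and 60 µg/mL, checking for even lawns and no zones around sterile plugs. List strains that clear without penicillin separately as antibacterial. Budget for every penicillin-dependent candidate, including those visible only at 60.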